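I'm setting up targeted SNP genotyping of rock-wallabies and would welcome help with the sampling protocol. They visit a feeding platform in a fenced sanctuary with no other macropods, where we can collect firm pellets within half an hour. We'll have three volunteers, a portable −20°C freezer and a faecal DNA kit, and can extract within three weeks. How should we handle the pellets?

Picking up a related species' droppings is the familiar hazard, but your sanctuary has none to confuse you.

The decision that matters is how to separate a scanty outer layer from a large core that you don't want. It is tempting to store everything and carve the layer off later. Carving probably misses some of it and includes some core, while moving liquid can probably sweep the entire exterior and leave most of the core alone.

Your outer layer is wallaby cells, and the core is plant fibre with its inhibitors. With koala pellets, freezing and shaving costs well over half the loci, whereas washing gives nearly the completeness of tissue. The explanation is tentative and the evidence is from that one species, so I can only suspect that shaving would cost you many usable animals too.

I would start with washing, and pilot it. Prefill tubes, wide enough for a pellet to tumble, with your kit's starting volume of lysis buffer. Add a fresh pellet, shake without fragmenting it, and remove it. Freeze the wash at once and feed that liquid into the kit's first step. Using pellets from the same animals, try a few shaking times alongside frozen, shaved controls. If the method transfers, washes should show fewer uncalled loci, and replicates should agree. Then teach all three volunteers the same shaking routine.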